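A cytometrist who sees normal proportions of cells in each cell-cycle phase naturally assumes that they are cycling. Yet inhibiting the enzyme p97 appears to stall all phases together. With few cells entering or leaving any phase, the proportions hardly move.

Yeast researchers likewise expect an acetyl mark carried by new histones, the proteins that package DNA, to build up at a repaired break. Its level can stay flat while histones arrive, probably because enzymes promptly erase it. Both measurements show a balance of gains and losses, and neither reveals the gains alone.

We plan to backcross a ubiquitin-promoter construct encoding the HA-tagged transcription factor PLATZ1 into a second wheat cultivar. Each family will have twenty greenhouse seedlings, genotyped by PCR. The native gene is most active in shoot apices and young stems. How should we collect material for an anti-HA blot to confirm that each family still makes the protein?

Here too, an amount is standing in for a process. Anything removed quickly looks scarce, however steadily it is supplied.

| Case | Gain | Loss | Reading |
|---|---|---|---|
| Cell cycle | Phase entry | Phase exit | Fraction |
| Yeast | Deposition | Erasure | Mark |
| Wheat | Synthesis | Degradation | Band |

Wheat is closer to yeast, since the suspected trouble is fast loss. PLATZ1-HA can be undetectable in expanded leaves despite abundant transcript, probably because the proteasome destroys it. Leaf samples could therefore eliminate good families.

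Sample where the protein is known to accumulate. At about four leaves, collect the apex with its unelongated nodes, or take stems with nodes as elongation begins. Keep transgene-positive siblings for crossing, because dissection destroys the shoot. If a family has transcript but no band, treat its living leaf protoplasts with the proteasome inhibitor MG132 at 50 µM, alongside DMSO controls, and blot at zero, two and four hours.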